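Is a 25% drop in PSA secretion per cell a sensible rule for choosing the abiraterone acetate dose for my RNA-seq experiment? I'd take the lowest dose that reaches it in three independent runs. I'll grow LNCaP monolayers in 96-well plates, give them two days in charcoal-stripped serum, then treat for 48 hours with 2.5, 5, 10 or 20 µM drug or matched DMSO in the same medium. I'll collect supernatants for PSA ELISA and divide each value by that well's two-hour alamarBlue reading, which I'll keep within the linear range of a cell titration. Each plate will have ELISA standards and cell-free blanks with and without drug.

Dividing PSA by alamarBlue gives secretion per cell only if every cell reduces resazurin at about the same rate. That holds in a cell titration, where identical cells differ only in number. Here the wells also differ by 48 hours of exposure to a steroidal drug at micromolar concentrations, which may alter mitochondrial activity, reductase activity or the supply of NAD(P)H. A one-third rise in reduction per cell would produce the entire 25% drop with secretion unchanged, while a fall could conceal real suppression.

Staying in the linear range rules out saturation, and cell-free blanks with drug reveal direct chemical or optical interference. Neither detects a change in the metabolism of living cells. Three independent runs would reproduce such a bias faithfully, and the RNA-seq dose could end up being selected for its metabolic effect. A direct count removes this dependence and can be made in the same wells.

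The numerator has an assumption too. PSA is a useful marker of androgen blockade when androgen signalling is driving its production. After two days in stripped serum, much of that drive has gone and there is little precursor for CYP17A1 to act on. LNCaP cells can retain some receptor activity, and abiraterone can antagonise the receptor directly at these concentrations, so a fall is possible. It would describe suppression of residual secretion, however, and would not demonstrate inhibited androgen synthesis. The planned DMSO wells and ELISA standards will already show whether that residual secretion is measurable.

The 25% threshold is a reasonable practical rule, but it should be applied to PSA per counted cell. After collecting the supernatant, add Hoechst and image the nuclei without washing, since LNCaP cells detach easily, and use that count in place of alamarBlue. Take the lowest dose that meets the threshold in all three runs without substantial cell loss. If vehicle PSA is too close to the quantification limit to resolve a 25% fall, repeat with a fixed low androgen supplement and carry that same medium into the RNA-seq experiment.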